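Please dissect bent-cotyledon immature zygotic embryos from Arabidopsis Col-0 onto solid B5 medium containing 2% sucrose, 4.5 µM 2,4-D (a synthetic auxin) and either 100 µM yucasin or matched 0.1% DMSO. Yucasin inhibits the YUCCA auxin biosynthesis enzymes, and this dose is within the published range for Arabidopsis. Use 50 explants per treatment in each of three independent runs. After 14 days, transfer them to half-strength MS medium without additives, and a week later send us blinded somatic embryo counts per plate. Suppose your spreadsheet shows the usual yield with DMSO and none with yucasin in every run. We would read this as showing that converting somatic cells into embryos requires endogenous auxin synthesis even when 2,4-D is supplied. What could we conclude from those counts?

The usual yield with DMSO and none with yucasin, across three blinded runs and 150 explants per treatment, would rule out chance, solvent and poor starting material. It wouldn't tell me whether the treated explants were still alive. A published concentration carries no assurance about timing, and here exposure begins the moment an immature embryo has been cut away from its seed. If that combination killed it, I would get no somatic embryos whatever conversion normally requires, and I would get that answer in every run. Nothing in a count taken on day 21 distinguishes this from a specific developmental block.

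First principles can raise that possibility but can't say how likely it is. What has been found experimentally is that going straight onto yucasin can kill the whole lot, whereas delaying exposure by a day permits survival. There is little detail behind that knowledge, including which doses are lethal, so the plates themselves need looking at for signs of growth.

With counts alone, I would report the result as inconclusive. I'd rerun the comparison after a one-day preculture on the same B5 medium with sucrose and 2,4-D but no yucasin, transferring both groups so that handling is equal. I'd also score survival through induction separately from embryo yield, because only surviving explants can tell me anything about their need to make auxin.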